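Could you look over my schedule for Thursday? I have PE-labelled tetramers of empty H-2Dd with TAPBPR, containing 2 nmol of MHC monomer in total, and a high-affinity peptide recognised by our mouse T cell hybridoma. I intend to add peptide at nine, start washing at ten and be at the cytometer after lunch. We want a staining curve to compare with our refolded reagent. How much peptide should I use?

Use 20 nmol, a tenfold excess over monomer, but add it on Wednesday and leave the tube at 4 °C overnight. The earlier start matters most. Your peptide binds about a hundred times more weakly while TAPBPR is widening the groove, so at ten o'clock you would be washing tetramers that still carried chaperone. However thoroughly you washed, it would stay above the filter with them. You could expect to need around two and a half times as much reagent for half-maximal staining, although that penalty is not established across peptides.

On Thursday, block for an hour at room temperature with a tenfold molar excess of biotin. Then pass about 1,000 volumes of PBS through the sample on a 100 kDa spin filter.

Before staining, run an SDS gel alongside stock that received no peptide. Proceed once the TAPBPR band at 45–50 kDa has gone from your sample. If it lingers, verify peptide binding and incubate further before rewashing.

Include an irrelevant-peptide tetramer in your titration. Even properly loaded H-2Dd may show an EC50 two to three times that of your refolded reagent.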